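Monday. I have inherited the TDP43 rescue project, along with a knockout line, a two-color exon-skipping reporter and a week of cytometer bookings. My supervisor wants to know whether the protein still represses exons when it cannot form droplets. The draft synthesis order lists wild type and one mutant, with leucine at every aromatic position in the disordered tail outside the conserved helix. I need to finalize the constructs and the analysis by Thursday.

What would a failed rescue tell me? Very little, with that mutant. It keeps the helix but loses both flanking tryptophans, and replacing those alone hurts skipping while droplets persist. I would blame condensation for damage that has another cause.

So I will order the aromatic types separately. My main construct changes just the phenylalanines of the disordered tail to serine, leaving tryptophans, tyrosine and helix alone. That should block condensation and cost little splicing. A second construct replaces only the two tryptophans. Wild type, a tail deletion and an RNA-binding deletion will calibrate partial defects.

I must verify the condensation defect at matched nuclear concentrations, and with purified full-length protein up to and beyond the physiological level of roughly 5 micromolar. I will test with and without RNA, since a little RNA can restore slight condensation.

On the cytometer, I will divide each cell's skipping signal by its constitutive signal and plot that against tagged TDP43 abundance. If the phenylalanine curve tracks wild type, visible condensation is dispensable here, although submicroscopic assemblies remain possible.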